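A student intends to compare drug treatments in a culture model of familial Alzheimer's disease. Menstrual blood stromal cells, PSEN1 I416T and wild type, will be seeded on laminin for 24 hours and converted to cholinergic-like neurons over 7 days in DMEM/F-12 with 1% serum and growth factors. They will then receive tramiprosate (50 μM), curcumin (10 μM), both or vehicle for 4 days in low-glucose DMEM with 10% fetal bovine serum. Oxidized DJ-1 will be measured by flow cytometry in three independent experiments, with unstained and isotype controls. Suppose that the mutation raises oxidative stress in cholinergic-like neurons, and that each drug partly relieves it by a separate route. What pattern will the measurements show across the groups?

The expected pattern is low oxidized DJ-1 in wild-type cells and high levels in vehicle-treated mutant cells, with each drug giving a partial reduction and the combination a larger one.

The switch to 10% serum without differentiation factors could weaken the cells' cholinergic character. To erase the pattern, however, most cells would have to revert early in the four days, and the mutation's oxidative effect would have to disappear with that identity. Some drift is plausible, but the cells have had a week of conversion, they continue to express mutant presenilin 1, and neither its effects nor those of the drugs are exclusive to cholinergic cells. Every group also receives the same medium for the same time. Drift is therefore more likely to alter the size of the differences than their order.

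The expected ranking should hold. Mutant cells given vehicle will be highest, those given tramiprosate or curcumin alone intermediate, and those given both closest to wild type. Wild-type cells should stay low under all four treatments.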